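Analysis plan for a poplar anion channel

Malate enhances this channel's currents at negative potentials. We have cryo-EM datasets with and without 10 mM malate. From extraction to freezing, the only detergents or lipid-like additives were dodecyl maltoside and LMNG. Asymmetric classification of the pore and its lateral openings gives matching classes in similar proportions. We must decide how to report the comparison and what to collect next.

Matching structures can mislead when cholesteryl hemisuccinate occupies malate sites with its succinate and apparently preserves lipid plugs. This protein never encountered that additive, so there is no reason to repurify on its account.

We will refine the existing classes, compare side chains and pore radii, and report that no malate-dependent change was detected in detergent at zero voltage. We will then reconstitute the channel into bilayers and examine it under a membrane potential, with and without malate. A requirement for either condition remains a hypothesis until those experiments are done.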